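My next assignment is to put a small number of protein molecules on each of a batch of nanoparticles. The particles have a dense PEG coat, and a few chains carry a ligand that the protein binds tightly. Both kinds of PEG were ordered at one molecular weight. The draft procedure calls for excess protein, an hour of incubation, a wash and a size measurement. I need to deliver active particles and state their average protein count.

Tight binding says little about how much will bind in an hour. PEG chains vary in length, and a small ligand on an average chain is easily buried by its neighbours. Even streptavidin and biotin can slow to 10²–10³ M⁻¹s⁻¹, leaving most particles empty at a hundredfold excess. Sizing could miss this entirely.

1. I will change the coating first, because that matters most. A 5 kDa tether in a 3 kDa background lets the ligand protrude. If I must use matching lengths, I will start with micromolar protein.

2. I will plan from absolute protein concentration C and time t. With protein in excess, occupancy is about f = 1 − exp(−kCt), where k is the association constant inside the brush.

3. I will add particles slowly to stirred protein. This keeps aggregation low and lets me choose the concentration for loading.

4. I will make a series in tenfold concentration steps, plus a saturated reference with protruding ligands. The reference is only valid if more protein no longer raises its activity.

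5. I will wash everything, equalise particle concentrations, and record initial capture rates on a ligand-coated surface, less a blocked control. Rates must stay well under the transport limit to reveal differences.

6. I will calculate the mean count as m = N × (rate/reference rate), where N is the saturated loading and cannot exceed the ligand count. The Poisson empty fraction is exp(−m).

A relative rate below 1/N implies empty particles, which I should see passing without sticking. Extending the incubation will show whether binding is merely slow or the sites are permanently hidden.

The evidence behind these numbers is narrow, and the count assumes that capture is proportional to loading. Short or sparse coats and plentiful ligands may be much less hindered, and coverages on flat gold do not carry over to particles. I will titrate my own chemistry before quoting a figure.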